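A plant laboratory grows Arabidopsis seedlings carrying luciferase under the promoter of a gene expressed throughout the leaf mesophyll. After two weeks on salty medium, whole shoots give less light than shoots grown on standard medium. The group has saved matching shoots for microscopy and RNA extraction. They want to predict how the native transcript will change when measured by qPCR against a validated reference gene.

The usual prediction is that mRNA will fall with the light, but this overlooks the fact that salt stunts shoots.

Let N be producer number and a be promoter activity per producer. Light is L ≈ kNa, where k covers optics and substrate supply.

Let f be the fraction of cells that are producers, t their target transcripts per cell, and r the mean reference transcripts per cell. Normalized mRNA is Q ≈ ft/r.

When mesophyll supplies much of the RNA, a smaller shoot can have much lower N with nearly unchanged f. If k and r are stable and t follows a, then:

Fold change in Q ≈ fold change in L ÷ fold change in N.

Estimate mesophyll cells per shoot and divide. Hypothetically, 60% of the light from 40% of the cells predicts a 1.5-fold rise.

Likewise, restoring T cells to lymphopenic mice can dim the colon by reducing its epithelium, yet raise Il7/β-actin, apparently because IL-7 consumption relieves receptor-dependent repression. Evidence there is mixed, and it implies no such feedback in plants, so test your quotient against qPCR from the same harvest.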